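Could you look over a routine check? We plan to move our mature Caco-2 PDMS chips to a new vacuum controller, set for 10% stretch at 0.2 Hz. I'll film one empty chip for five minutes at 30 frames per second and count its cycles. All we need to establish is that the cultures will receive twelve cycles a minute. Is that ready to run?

Aliasing is no concern with 150 frames per cycle. What catches my eye is a bare device standing in for a coated one while both are moving. A soft layer can add drag while adding almost no stiffness, which matters whenever an answer depends on the speed or extent of motion. Yours depends only on how often the motion repeats, and a damped chip still cycles at the driving frequency.

Mature epithelium that leaves static stretch visibly unchanged can slow recoil from about 0.7 to 1.0 s, probably through damping. Against a cell-free baseline, that delay can report tissue integrity without contact. Labs' results are mixed, so check with seeded and stripped chips if you ever want that readout. It can't change your count, so film the empty chip as planned and look for sixty cycles in five minutes.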